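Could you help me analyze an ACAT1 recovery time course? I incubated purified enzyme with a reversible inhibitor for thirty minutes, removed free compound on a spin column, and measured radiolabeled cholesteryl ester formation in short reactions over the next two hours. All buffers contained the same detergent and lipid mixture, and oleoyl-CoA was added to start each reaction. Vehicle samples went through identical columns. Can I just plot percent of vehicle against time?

The rate of ester formation depends on both active ACAT and the cholesterol available to it. In living cells, inhibition lets cholesterol build up near the enzyme, so an oleate pulse after washout exaggerates recovery. Your enzyme was already purified when it met the inhibitor. No cell was delivering cholesterol, and neither sample was consuming it before you added oleoyl-CoA. Both arms therefore have the same substrate supply, and your proposed plot is right.

Subtract the blank dpm from each sample, then divide by dpm per pmol, reaction minutes and mg enzyme assayed. Measure protein after the column to allow for losses. Divide each activity by that of the vehicle sample from the same time and multiply by 100, which also accounts for shared loss of activity on standing.

Include a sample taken before inhibitor removal to define the starting level, and make sure product rises linearly with reaction time and enzyme amount. Plot the replicates and report when activity is halfway from that starting level to its plateau.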